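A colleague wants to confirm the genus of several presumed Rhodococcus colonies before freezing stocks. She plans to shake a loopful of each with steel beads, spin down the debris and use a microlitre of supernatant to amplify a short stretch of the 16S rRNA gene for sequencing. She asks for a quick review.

This plan is reasonable. Steel beads are a poor choice when the goal is Rhodococcus RNA, as they rarely deliver visible 23S and 16S bands. That job calls for lysozyme (40 mg/mL, 37 °C, 1 h) and an RNA Solo column. Her target, however, is the gene encoding the rRNA, so the template is DNA. A short PCR needs very little of it and tolerates shearing, which makes even partial breakage sufficient. She should keep the beads and run the PCR with her usual no-template control.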